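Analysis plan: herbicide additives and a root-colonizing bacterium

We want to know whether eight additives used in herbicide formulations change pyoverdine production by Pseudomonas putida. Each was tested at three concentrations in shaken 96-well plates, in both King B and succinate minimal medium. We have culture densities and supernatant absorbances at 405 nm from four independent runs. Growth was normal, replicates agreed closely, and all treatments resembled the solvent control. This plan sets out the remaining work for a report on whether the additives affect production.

No additive will be classed as inactive until it has been retested in well-aerated flasks. Pyoverdine production depends partly on oxygenation, and even shaken wells can run short of oxygen. If that holds the controls down, an inhibitor may make little visible difference. Agreement across runs and media cannot exclude this, because every culture grew in the same kind of vessel.

1. We will grow 5 mL cultures in 50 mL Erlenmeyer flasks at about 180 rpm, using the succinate medium from the screen.
2. We will test all eight additives, each at its highest screened concentration that leaves growth normal. The flat results offer no basis for a shortlist.
3. Plates will run alongside with the same inoculum, medium, solvent, and temperature. Each format will have its own solvent controls and at least three biological replicates. Growth curves will identify comparable sampling phases.
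4. We will divide blank-corrected supernatant absorbance at 405 nm by culture density. Additive-only blanks will account for light scattered by undissolved material.
5. Within each format, we will calculate R = normalized treated signal / normalized control signal, with a 95% confidence interval. Percent reduction is 100 × (1 − R).
6. We will compare R between formats and also compare the controls. Lower control production in plates would suggest that the wells are limiting.

For this project, we define a meaningful change as 15%. If both intervals lie within 0.85 to 1.15, we will report no substantial effect under the named conditions. If the formats disagree, we will report both and run a dose response in the responsive one. Any additive without flask data will receive a conclusion restricted to microplate cultures.

Evidence for this masking is narrow, and its frequency in P. putida is unknown. Vessels also differ in mixing, compound dispersal, and sorption to plastic. Before attributing a discrepancy to oxygen, we will vary the fill volume in identical flasks and, if possible, measure dissolved oxygen.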